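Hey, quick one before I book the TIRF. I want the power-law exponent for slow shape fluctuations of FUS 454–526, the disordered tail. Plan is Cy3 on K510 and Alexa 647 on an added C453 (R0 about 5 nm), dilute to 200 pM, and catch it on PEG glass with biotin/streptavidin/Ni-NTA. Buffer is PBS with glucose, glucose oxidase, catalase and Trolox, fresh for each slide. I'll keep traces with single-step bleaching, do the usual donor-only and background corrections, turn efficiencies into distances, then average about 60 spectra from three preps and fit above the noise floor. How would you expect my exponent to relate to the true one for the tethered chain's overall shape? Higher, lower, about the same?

About the same, within your fitting uncertainty, for whatever slow motion rises above the noise floor in the band your camera covers.

The thing I had to think about was dye placement, since you're measuring one internal distance and K510 is 16 residues short of the end. To change the exponent, the labelled stretch would have to miss the slow motions of the whole chain, or weight them very differently across your fitted frequencies. That could happen with closely spaced dyes, or with an independently moving domain outside the pair. But your dyes span 57 residues, nearly 80% of the chain, and the remainder is a short, flexible tail.

Slow shape changes involve much of the chain at once, so your pair will follow them. As a rough guide, in a simple flexible polymer model it picks up about 90% of the end-to-end amplitude of the slowest mode. Losing a little amplitude lowers the spectrum on a log-log plot without tilting it. Placement matters more for local motions, but those relax in nanoseconds to tens of nanoseconds and average out within each frame. Ordinary fast chain reconfiguration averages out too, so your exponent describes only the slow regime you're after.

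The pair also suits the distance. I'd estimate a separation of roughly 4–6 nm, close to R0, where efficiency is sensitive and nearly linear in distance. A modest error in R0 just rescales the distances and leaves the slope alone. Averaging 60 spectra will smooth the fit, and the spread among your three preps will give you a useful idea of its uncertainty.

Keep the labelling sites and book the TIRF. When you quote the exponent, give the frequency range you fitted with it.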